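Anyone buying a mutant cell line would assume that it stays mutant. But hamster cultures meant to lack the surface sugar heparan sulfate can be overrun within weeks by cells that make it, hiding a protein's dependence on that sugar for binding. Nobody knows where those cells originate.

So a culture's average can shift simply because its membership shifts.

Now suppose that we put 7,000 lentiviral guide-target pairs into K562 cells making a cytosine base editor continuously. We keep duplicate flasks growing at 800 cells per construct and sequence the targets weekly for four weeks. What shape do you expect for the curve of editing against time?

Again we're averaging over cells that have weeks to replace one another. If those with little editor activity gain ground, as the sugar makers do, the curve will rise, level off and then sag. The resemblance is one of pattern, and editor toxicity is only a plausible explanation. But editing can fall and duplicates diverge from about week three despite high coverage, so your last point may understate efficiency.

Aim instead for days 10, 14 and 17. Sample days 3, 6, 21 and 27 as well, to confirm where editing is near its peak and both flasks agree. Then pool each flask's reads across that stable stretch, leaving out the days after it deteriorates.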